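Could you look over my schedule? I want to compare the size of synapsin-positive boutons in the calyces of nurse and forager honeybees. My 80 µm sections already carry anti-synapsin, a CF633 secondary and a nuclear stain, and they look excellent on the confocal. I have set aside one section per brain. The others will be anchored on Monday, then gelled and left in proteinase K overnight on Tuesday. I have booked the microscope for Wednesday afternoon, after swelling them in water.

An expanded image is formed by whichever dye molecules survive gelation and digestion, spread through a much larger volume. At 3.3-fold linear expansion, that volume is about 36 times greater, so excellent sections can become faint gels.

Move your booking back by at least four days and stain again before swelling. Although proteinase K cuts epitopes, it can leave enough for antibodies to bind.

1. On Wednesday, wash the protease out with PBS.
2. Repeat the synapsin primary, using 1:50 in PBS with 0.2% Triton X-100 and 2% goat serum for two days at 4 °C.
3. Wash, then add CF633 secondary at 1:250 in PBS with 1% goat serum for two days at 4 °C.
4. Wash again and expand through six 15-minute water changes.

Treat nurses and foragers identically. The improvement can be substantial, but it has only been described qualitatively, so keep a once-stained gel for comparison.

Finally, divide bouton diameters by each specimen's own expansion factor, the ratio of mean nuclear diameters in expanded and reserved sections, using ten matching nuclei in each.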